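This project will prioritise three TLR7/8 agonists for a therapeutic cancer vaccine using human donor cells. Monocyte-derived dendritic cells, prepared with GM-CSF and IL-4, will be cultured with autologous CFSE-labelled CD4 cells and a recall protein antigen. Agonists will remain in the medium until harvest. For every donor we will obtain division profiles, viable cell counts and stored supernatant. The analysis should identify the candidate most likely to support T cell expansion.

Division in such wells is the net result of activating signals and suppressive mediators. With mouse GM-CSF dendritic cells, TLR7 agonists induce both nitric oxide and prostaglandin E2 (PGE2), and inhibiting NO synthase alone gives little rescue. Human cells may differ, particularly in nitric oxide output, so we will validate this mechanism before relying on it.

**Design.** Vehicle and each agonist, with and without antigen, will receive solvent, 40 μM L-NMMA, 10 μM indomethacin or both inhibitors at seeding. We will measure CD4 death, nitrite by Griess assay and PGE2 by ELISA. Incomplete rescue will prompt titration against residual mediators.

**Calculation.** Within each donor and arm, the response to agonist plus antigen will be divided by the response to antigen alone, because inhibitors can also increase baseline proliferation. The dual-inhibitor ratio will estimate stimulation, and the solvent ratio will show net suppression.

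**Decision.** No candidate will be selected solely for its rescued response. Low uninhibited suppression, nitrite and PGE2 will count in its favour. This criterion rests on sparse mouse evidence, so priorities will remain provisional until expansion is checked in vivo.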